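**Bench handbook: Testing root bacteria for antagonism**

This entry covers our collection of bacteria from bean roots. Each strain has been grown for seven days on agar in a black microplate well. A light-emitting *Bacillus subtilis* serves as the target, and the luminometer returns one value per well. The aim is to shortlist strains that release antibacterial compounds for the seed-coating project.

A whole-well reading sums all light, so a few survivors can conceal strong inhibition.

1. Add the target in 100 µL of broth. In agar overlays, poorly diffusing antibiotics can spare a glowing rim that masks producers.
2. Read at 24 and 48 hours, giving slower producers time to act.
3. Accept only signals at or below the mean of target-free blanks plus four standard deviations, because competition alone can cause partial dimming.
4. Check known producers and nonproducers, because validation covers few target species.
5. Confirm hits independently, because darkness does not prove killing.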